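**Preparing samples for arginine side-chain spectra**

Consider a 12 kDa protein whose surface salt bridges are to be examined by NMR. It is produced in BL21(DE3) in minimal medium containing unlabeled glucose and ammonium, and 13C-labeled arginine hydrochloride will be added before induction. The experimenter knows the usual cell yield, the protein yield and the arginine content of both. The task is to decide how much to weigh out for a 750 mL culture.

Those figures typically predict 30–50 mg/L, about half of what strong labeling requires. Although arginine suppresses its own biosynthesis, incorporation responds sigmoidally to supply. It remains poor up to about 40 mg/L and surpasses 85% at 80–120 mg/L. Scarce label should therefore go into a smaller culture at full concentration.

The mass of hydrochloride is dose × volume × 1.2. Here, 80 mg/L requires 72 mg, while 100–120 mg/L, for extra margin, requires 90–108 mg. Add it at an OD600 near 0.6, induce after 30 minutes, and express for about three hours at 37 °C.

Because laboratories differ in their experience of these doses, confirm the outcome by 1H–13C HSQC against concentrated unlabeled protein. The labeled fraction is approximately 0.011 × R/s, averaged over well-measured residues, where R is the labeled-to-reference height ratio of an arginine Cδ–Hδ peak and s is the mean ratio for methyl peaks. Other strains, denser cultures, longer inductions and D2O media each call for a fresh dose series.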